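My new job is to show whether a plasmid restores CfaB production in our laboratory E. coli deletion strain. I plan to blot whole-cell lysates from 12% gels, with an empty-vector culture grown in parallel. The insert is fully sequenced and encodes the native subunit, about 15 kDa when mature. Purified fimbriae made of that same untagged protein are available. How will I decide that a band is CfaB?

Anyone would wonder first about a cloning error changing the product's length, but the full sequence disposes of that. So I could simply look for a band level with the fimbriae. Yet that would mean comparing an isolated molecule with one in a crowd, and treating the crowd as inert. Other material in a sample can affect transport through a separating medium. If it does, two lanes can disagree even though the molecule of interest is identical in both.

My crowd is the lysate. I couldn't have reasoned out the direction, but CfaB is known to run more slowly in it, at least on one laboratory's 12% gels. I might see a high band, call it aberrant, and rebuild a plasmid that works.

I'll give the standard the same company, then, and do it on the first gel. I'll split the empty-vector lysate and mix purified fimbriae into one half before adding sample buffer, aiming for about the signal I expect from the plasmid. The lanes will go pure fimbriae, spiked half, test lysate, untouched half, with equal cell equivalents in the last three. The first pair will tell me how much shift my gels give. I'll call the band CfaB if it sits level with the spiked half and is missing from the untouched one. If that's hard to judge, I'll add fimbriae to the test lysate itself, taking one stronger band as support for a lysate effect and a persistent doublet as reason to investigate processing or degradation.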